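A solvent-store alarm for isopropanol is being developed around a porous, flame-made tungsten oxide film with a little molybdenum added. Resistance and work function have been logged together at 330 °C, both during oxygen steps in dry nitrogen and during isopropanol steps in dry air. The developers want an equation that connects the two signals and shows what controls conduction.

Begin with what each instrument senses. The probe sees three contributions:

Δφ = qΔVs + Δχ + Δ(Ec − EF).

Resistance in a depleted film follows the barriers between grains, so R is proportional to exp(qVs/(mkT)). With the bulk unchanged, substitution gives

Δφ = mkT·Δln R + Δχ.

Oxygen steps therefore reveal m only if the affinity χ stays fixed, which dryness cannot ensure. Oxygen adsorbed as molecules could alter dipoles, moving φ independently of R. This is the unproven explanation for why flame-made, undoped γ-WO3 can give a non-monotonic curve. Each new composition needs its own test.

Accordingly, require both signals to rise reversibly with oxygen, with ln R linear in φ. Otherwise leave the series unfitted, since its slope would depend on the points selected.

Holding oxygen constant removes that variable. Fit the isopropanol steps alone to ln(R/R_air) = Δφ/(mkT). If they are linear, their slope is the better guide, with m near one consistent with depletion control. Any Δχ proportional to Δln R is absorbed into that slope, so without a validated reference, quote affinity changes as a range over plausible slopes.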